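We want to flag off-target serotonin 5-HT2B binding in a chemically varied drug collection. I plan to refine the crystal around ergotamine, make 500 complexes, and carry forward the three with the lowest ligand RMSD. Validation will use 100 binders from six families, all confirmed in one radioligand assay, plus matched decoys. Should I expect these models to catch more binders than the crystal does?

The usual worry is inconsistent activity labels, but your binders share one confirming assay. What catches my eye is that you eliminate nearly everything on resemblance to a known success, before measuring performance. Wherever a candidate can succeed without that resemblance, the losses pile up among the unconventional ones.

People who map drug sites with light-activated probes run into this. They require excess drug to block labelling, and so reject some real sites, possibly because the probe holds on more tightly.

Low RMSD is your requirement, and pockets formed around other poses are your rejects. Those may fit families unlike ergotamine. Expect refinement to favour ergotamine's relatives, with no assurance of an overall gain. Other binders could go unflagged and be taken for clean.

You can't reliably forecast a pocket's screening performance from its ligand's pose. Near-native models sometimes do worse than the crystal, and flipped ones sometimes do best. Replace the RMSD selection with a shortlist of about 25, ranked on docking and protein quality together. Cluster their interaction fingerprints at a Jaccard distance near 0.6, and benchmark the best scorer from every cluster, singletons included, along with the crystal. Examine enrichment for each of your six families, choose models that cover them, and confirm with binders you kept aside.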